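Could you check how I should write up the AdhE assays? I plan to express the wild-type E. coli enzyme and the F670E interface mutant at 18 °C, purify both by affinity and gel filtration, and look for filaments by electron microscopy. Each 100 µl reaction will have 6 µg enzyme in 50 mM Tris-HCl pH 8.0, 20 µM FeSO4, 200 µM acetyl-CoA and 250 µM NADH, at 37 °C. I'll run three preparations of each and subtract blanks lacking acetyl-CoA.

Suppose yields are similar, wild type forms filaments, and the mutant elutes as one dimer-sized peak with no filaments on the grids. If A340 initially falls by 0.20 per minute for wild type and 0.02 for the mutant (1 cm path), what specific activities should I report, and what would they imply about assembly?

I'd report about 0.54 µmol NADH per minute per mg for wild type and 0.054 for F670E, a tenfold drop that supports filament assembly being needed for efficient acetyl-CoA reduction.

Using 6.22 per mM per cm for NADH, 0.20 per minute is 32 µM per minute. In 100 µl that's 3.2 nmol per minute, which I divide by 0.006 mg, and the mutant is a tenth of that. I'd keep the units as NADH oxidised, since full reduction to ethanol uses two per acetyl-CoA, and give the mean and spread of your three preparations.

Could the mutant simply be misfolded? If so, I'd expect poor soluble yield, material in the void volume or a smeared elution. You have a normal yield and a single dimer-sized peak, which is what a folded protein with one broken interface should give, so global misfolding is an unlikely explanation. I'd write that disrupting the F670 interface prevents filament formation and leaves dimers with about 10% of wild-type activity in this assay.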